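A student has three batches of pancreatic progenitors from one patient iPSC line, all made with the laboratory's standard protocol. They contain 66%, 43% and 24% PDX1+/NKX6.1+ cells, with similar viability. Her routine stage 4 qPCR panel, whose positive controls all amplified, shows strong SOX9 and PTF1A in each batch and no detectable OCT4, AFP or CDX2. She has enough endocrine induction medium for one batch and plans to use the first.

Question 1. CDX2 is undetectable in all three batches. What does that mean for reading the flow results?

Answer. It means that hidden CDX2 co-expression is not inflating the counts. That problem arises in cultures made without BMP inhibition, where PDX1+/NKX6.1+ cells can also run an intestinal program. A substantial population of such cells would have given a signal in her working qPCR assay.

Question 2. Does she need a triple stain before choosing?

Answer. She does not. Had the transcript been present, a bulk measurement could not have shown which cells contained it, and she would have needed the CDX2+ fraction of the double-positive population. Here there is no signal to locate.

Question 3. Which batch should receive the medium, and what follows?

Answer. She should use the 66% batch as planned. With the same line, protocol and viability, progenitor abundance is a sensible basis for choosing. She should run the standard induction and score C-peptide+/NKX6.1+ cells at the end as usual, since no stage 4 profile guarantees the final yield.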